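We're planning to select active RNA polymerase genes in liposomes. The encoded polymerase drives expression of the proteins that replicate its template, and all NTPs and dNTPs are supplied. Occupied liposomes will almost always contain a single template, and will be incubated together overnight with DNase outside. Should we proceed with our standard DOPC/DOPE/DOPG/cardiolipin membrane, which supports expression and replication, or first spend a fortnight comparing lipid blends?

**Best answer**

The usual worry is inactive genes hitchhiking in an active gene's liposome, but your loading makes that rare.

You do have producers and nonproducers side by side, and a product that moves between them can make both look active. That probably explains why guanylate kinase selections enrich poorly in this membrane: nucleotide made in one liposome appears to support replication in others. Those selections call for about 30 mol% cholesterol and a mixing test with separately prepared active and inactive liposomes.

However, such feeding requires the advantage to be something that can cross a bilayer. Your polymerase yields long RNAs and, through them, proteins, which intact liposomes retain. Every compartment already has nucleotides, so receiving more cannot replace its missing replication proteins. Polymerase selections work without cholesterol. Keep your standard membrane, skip the lipid comparison and start the selection.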